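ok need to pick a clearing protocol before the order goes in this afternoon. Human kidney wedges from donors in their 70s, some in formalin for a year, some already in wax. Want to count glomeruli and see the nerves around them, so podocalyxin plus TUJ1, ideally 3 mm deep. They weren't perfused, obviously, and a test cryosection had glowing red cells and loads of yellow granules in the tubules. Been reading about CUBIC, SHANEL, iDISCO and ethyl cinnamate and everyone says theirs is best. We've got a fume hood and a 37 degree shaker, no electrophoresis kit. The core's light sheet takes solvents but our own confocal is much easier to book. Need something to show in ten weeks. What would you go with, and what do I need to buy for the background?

I'd use iDISCO+ and finish in ethyl cinnamate, which suits archival tissue and your equipment. CUBIC is slow on old, heavily fixed kidney. SHANEL's CHAPS pretreatment is the fallback if penetration is poor.

For background, buy 30% hydrogen peroxide, copper sulfate, ammonium acetate and Quadrol. Bleach the red cells overnight in 5% peroxide in methanol at 4°C, adding two days in 25% Quadrol beforehand for bloody pieces. The granules are probably lipofuscin, so follow bleaching with 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours. Do this before antibodies and wash overnight in PBS, since copper can dim bound dyes and the quenching should last through clearing. Results vary between labs, so compare cleared slices with and without it. Skip Sudan Black, which blocks light.

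You'll also need methanol, dichloromethane, xylene for dewaxing, formic acid, heparin, DMSO, Triton, donkey serum and primaries from different hosts. Order cross-adsorbed secondaries in 647 for TUJ1 and 568 for podocalyxin, leaving 488 for autofluorescence.

Spend two weeks testing retrieval and copper on methanol-treated sections, as fixation may have masked your epitopes. Hot citrate can destroy thick pieces, so also try 10 to 30% formic acid (three hours for slices). Then run 1 mm and 3 mm slices together, with seven to ten days per antibody step at 37°C. That leaves time for one repeat.

Book the light sheet now for counting. Use your confocal for nerve detail in the 1 mm slices, in a sealed glass chamber, after checking the objective's working distance.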